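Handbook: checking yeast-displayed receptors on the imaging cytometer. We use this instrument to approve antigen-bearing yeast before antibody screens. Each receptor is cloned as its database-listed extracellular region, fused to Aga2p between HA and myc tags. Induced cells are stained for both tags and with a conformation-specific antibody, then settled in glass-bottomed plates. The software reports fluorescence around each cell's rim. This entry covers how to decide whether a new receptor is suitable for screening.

1. Flag hydrophobic membrane-proximal residues outside the fold, and any native signal peptide. Either can dim both tags and nearly erase conformational binding, despite a correct sequence.
2. Build versions with and without each segment, preserving structural cysteines and needed epitopes. Annotations describe topology and can overshoot the fold.
3. Set exposures on a separate, well-displayed control, because untrimmed cells may be faint.
4. Divide each geometric mean rim signal by the trimmed version's, across three inductions, before blaming the fold. Evidence comes from one protein, so test every target.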